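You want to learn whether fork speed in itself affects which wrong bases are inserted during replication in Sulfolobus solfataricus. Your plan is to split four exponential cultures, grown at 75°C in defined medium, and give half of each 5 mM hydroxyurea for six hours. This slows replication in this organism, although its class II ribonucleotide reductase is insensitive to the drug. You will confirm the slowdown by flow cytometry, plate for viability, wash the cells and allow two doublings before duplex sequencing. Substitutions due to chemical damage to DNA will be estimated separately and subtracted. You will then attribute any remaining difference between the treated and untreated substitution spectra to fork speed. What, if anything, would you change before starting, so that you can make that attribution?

Hydroxyurea slows replication here without inhibiting ribonucleotide reductase, which at first seems to separate speed from nucleotide supply. But a pool depends on consumption as well as production. If forks use fewer dNTPs while synthesis continues, the pools could rise, and feedback need not keep all four in proportion, though results on such pool changes differ between laboratories. Since competition among those nucleotides helps determine which wrong base is inserted, the spectrum could shift without speed having any direct effect.

Drug breakdown at 75°C raises the prospect of reactive products. The planned subtraction addresses their damage to DNA, but would not remove errors made on an undamaged template from altered pools. Nor would it remove the effects of injury to replication proteins, and whatever the drug hits to slow replication might also affect fidelity.

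Other worries seem smaller. Plating should expose heavy killing, splitting cultures controls for preexisting mutations, and two doublings should convert mismatches into the double-stranded changes that duplex sequencing needs. Recovery adds background mutations, which mainly costs sensitivity.

Could I rescue the attribution just by measuring pools? A shift would expose the confounding, but unchanged pools would leave the drug's unknown target unexplained. A second inhibitor would also cut nucleotide consumption, so agreement could mislead me. Moreover, flow cytometry does not cleanly separate slower forks from fewer forks, and the sequenced substitutions are those that escaped proofreading and repair. I need control over the nucleotide supply to make a claim about speed itself.

I would therefore move the causal test to a reconstituted Sulfolobus fork with fixed dNTP concentrations and proofreading-deficient polymerase, slowing it with slower helicase variants and sequencing the products. My two checks would be to measure elongation rates directly and to run an unreplicated template through the same heating to establish the damage background. This is more work, and its conclusion would apply to the purified system. I cannot say that hydroxyurea will actually skew the pools, but I am confident that the present design could establish only an effect of treatment, and could not assign it to fork speed.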